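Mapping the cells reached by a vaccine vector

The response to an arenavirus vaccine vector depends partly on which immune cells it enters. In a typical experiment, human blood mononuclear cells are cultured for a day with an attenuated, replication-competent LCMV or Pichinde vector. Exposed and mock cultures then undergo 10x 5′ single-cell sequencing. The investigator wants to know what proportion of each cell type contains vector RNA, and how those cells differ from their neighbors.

The standard libraries can answer both questions. Because arenavirus RNAs are not polyadenylated, one might expect them to require special primers. In practice, the supplied oligo-dT primer captures them well enough to mark about a third of monocytes at a multiplicity of one.

The essential change is to the reference. Annotate the NP, GP, L, Z and transgene coding sequences as extra genes alongside the host genome, and align all samples, ideally with 30,000 or more reads per cell. Any detected vector gene makes a cell positive. Divide positive cells by total cells for each donor and type, then compare host expression among positive, exposed negative and mock cells of that type.

Mocks should be blank. Appreciable counts in empty droplets or lymphocytes from exposed cultures suggest ambient RNA and call for a stricter threshold. Custom primers are a fallback for poor signal despite independently confirmed infection.

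Detection may miss infected cells and does not establish productive infection. Other chemistries, other viruses, non-replicating vectors and in vivo material each require a pilot.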